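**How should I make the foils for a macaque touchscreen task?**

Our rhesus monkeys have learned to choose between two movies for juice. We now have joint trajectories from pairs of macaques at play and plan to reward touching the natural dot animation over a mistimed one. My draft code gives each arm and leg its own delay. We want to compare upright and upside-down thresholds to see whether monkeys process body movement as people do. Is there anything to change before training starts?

**Best answer:** Yes, move the delays inside the limbs. In humans, delaying intact limbs produces almost no inversion cost, whereas desynchronizing their joints makes thresholds roughly double with inversion. A foil with coherent limbs probably still looks like a body, so recognizing bodies offers little help. Your code could suggest a species difference where none exists.

Use three randomly chosen limbs per figure, with three joints apiece and no head. For clip length S, around 1.5 seconds, and strength k, draw three offsets between −kS/2 and +kS/2. Shuffle that same trio across the joints of each limb, and plot every joint at time t plus its offset. Take target and foil from independently chosen segments, and flip both on inverted trials.

Staircase k separately by orientation, then divide the inverted 75 percent threshold by the upright one. Keep one offset per limb as your matched control.

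These expectations rest on limited human evidence with short-lived dots. Pilot both schemes on your monkeys before interpreting a null result.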